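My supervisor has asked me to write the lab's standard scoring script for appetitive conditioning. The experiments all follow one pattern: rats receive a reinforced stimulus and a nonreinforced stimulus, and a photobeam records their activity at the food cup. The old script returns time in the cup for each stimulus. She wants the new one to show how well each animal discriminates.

Whichever single measure I hard-code will shortchange some rats. Learning can surface as longer stays, extra entries or faster arrival, and the best indicator varies between animals, batches and stages of training. The script should therefore report all three, with latency reversed by subtracting it from stimulus duration. Inside a loop over rats, it will z-score the trial values with stimuli and sessions pooled, fit a principal component analysis, and add first component scores oriented toward approach. The technique is not widely validated, so I will also output individual loadings and curves for checking.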